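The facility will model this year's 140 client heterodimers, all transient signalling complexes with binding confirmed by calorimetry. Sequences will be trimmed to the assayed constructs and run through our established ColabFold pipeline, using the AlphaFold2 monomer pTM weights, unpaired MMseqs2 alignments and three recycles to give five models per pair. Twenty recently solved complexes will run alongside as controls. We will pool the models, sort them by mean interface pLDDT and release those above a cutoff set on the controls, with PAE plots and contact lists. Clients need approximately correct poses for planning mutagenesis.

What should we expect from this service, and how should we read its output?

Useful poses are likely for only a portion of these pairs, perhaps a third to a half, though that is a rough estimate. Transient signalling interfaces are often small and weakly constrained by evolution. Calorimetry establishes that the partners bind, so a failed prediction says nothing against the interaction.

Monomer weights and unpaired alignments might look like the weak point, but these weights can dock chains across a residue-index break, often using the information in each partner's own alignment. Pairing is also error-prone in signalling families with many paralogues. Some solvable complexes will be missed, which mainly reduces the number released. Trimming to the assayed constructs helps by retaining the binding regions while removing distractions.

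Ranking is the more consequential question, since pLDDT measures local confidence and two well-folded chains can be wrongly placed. Restricting it to the interface helps, but is the predictor's own confidence the best judge at the accuracy clients need? The controls let us test it against an independent score. What to expect cannot be reasoned out, but has been measured in limited tests: interface pLDDT tends to confuse moderately accurate poses with wrong ones more often than interface energy does after relaxation. Sorting on confidence therefore risks withholding useful poses and releasing some bad ones.

The facility should run Rosetta FastRelax with backbone and side chains constrained, then rank the pool by cross-interface energy from InterfaceAnalyzer, most negative first. About −16 Rosetta units is a provisional cutoff. Not every laboratory finds the same advantage, so check before release which score better sorts the control models, and tune the threshold there.

Clients can place most trust in models with both good energy and good confidence, although good energy with middling confidence still merits mutagenesis. A pair with no passing model binds but has not been placed.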